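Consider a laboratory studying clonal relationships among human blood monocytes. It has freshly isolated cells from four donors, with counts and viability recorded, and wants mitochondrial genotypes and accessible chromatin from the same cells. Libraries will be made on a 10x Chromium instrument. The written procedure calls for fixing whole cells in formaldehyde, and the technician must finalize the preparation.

Formaldehyde can give poor mitochondrial recovery when this preparation is transferred to DNBelab C4, where cold methanol is the better starting choice. These libraries will be made on Chromium, for which the formaldehyde procedure was developed, so the technician should proceed as written.

Fix the cells in 1% formaldehyde for 10 minutes at room temperature, quench with glycine, and wash. Permeabilize with NP-40, leaving out Tween-20 and digitonin to retain mitochondrial DNA. Then wash, tagment and load as usual, and apply the routine checks of mitochondrial coverage and nuclear library quality.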